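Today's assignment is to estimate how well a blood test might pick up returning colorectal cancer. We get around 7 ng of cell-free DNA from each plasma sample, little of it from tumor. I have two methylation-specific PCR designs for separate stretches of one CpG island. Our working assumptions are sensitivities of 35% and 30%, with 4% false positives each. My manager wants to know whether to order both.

At this input, the two stretches lie on different fragments, and either may be missing from a reaction. Simply quoting 35% would ignore patients whom only the second assay catches.

Independence gives U = 0.35 + 0.30 − 0.35 × 0.30 = 0.545. Both assays depend on how much the tumor sheds, so I retain 0.7 of the improvement over the better rate, M. That gives 0.35 + 0.7 × 0.195, or about 49%. Treating controls likewise gives nearly 7% false positives.

I will order both for a pilot, with short amplicons and preferably opposite strands. Either signal will make the island positive, and only the stronger will enter our score.

The 0.7 has slender support, all from urine, so I must check it in real plasma. With the observed combined rate C, I will calculate (C − M)/(U − M) and bootstrap patients for an interval. If the added recurrences justify the unnecessary scans, I will keep both and recheck our threshold for specificity.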